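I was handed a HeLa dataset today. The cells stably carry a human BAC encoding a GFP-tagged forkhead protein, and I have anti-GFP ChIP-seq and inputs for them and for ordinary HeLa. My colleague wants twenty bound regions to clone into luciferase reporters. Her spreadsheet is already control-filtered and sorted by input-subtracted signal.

I shouldn't just take the top twenty rows. Everything on that BAC maps back to its source locus, and the line may carry several copies. If dosage multiplies both libraries by c, her score becomes c × (ChIP − input), which could promote mere background. Ordinary HeLa has no such boost, and repeating the ChIP would repeat the problem.

I'll look up the clone's ends, or locate the plateau in the ratio of the two inputs. Then I'll compare its peak count with total peaks × clone length / mappable genome size, and with equally long stretches on either side.

By default, that entire interval comes off the cloning list. I'll build the motif from outside it and readmit a region only on separate evidence, such as a convincing match at a clear summit. Forkhead motifs are common, so I need to see how often random local windows of the same width match too.

I don't know how large the effect is in these cells, and the counts will help me judge. She'll get the coordinates and unresolved peaks alongside her twenty.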